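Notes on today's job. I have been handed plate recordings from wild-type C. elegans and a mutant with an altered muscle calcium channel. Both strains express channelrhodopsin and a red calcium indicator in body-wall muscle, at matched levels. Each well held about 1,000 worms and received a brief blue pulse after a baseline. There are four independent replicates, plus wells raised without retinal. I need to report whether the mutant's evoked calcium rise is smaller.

I will compare peak ΔF/F₀ as usual, after subtracting the blue-light offset and confirming that the retinal-free wells are flat. Peaks can mislead when motor neurons are stimulated and the question concerns transmitter release. Loading or priming mutants may then peak normally, probably because their muscle compensates, and I would need two minutes of light to score their decline. But our channelrhodopsin is in the muscle itself, so the stimulus bypasses the synapse, and response size is exactly what was requested. I will report the difference in mean peak with its uncertainty across the four replicates.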